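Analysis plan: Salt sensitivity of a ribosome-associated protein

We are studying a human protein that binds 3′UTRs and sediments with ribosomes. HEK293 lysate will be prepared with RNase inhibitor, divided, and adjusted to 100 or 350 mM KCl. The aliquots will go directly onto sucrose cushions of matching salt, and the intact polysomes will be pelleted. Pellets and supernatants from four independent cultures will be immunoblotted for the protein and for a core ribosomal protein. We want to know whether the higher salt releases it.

Salt will be interpreted as an ordinary wash. That reading can fail in micrococcal nuclease footprinting, where salt-tolerant but easily digested 3′UTR fragments tend to be more abundant at 350 mM than at 100 mM. Reports of that effect are mixed, so any later footprinting would need its own nuclease titration at both salts.

This protocol has no digestion step for salt to alter. We will divide the protein's pellet signal by the ribosomal protein's signal and compare paired aliquots. A lower ratio at 350 mM, with more protein in the supernatant, will indicate release.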